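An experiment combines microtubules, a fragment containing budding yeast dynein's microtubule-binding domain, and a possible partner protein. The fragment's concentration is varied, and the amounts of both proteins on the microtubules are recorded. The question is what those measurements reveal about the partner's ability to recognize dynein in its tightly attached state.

Fix the domain's conformation first, because it enters the measurement twice.

With polymerized tubulin T in excess, the fraction of fragment bound is

f = Bmax × T/(Kd + T).

At total fragment concentration D, the bound amount is B = fD. When free partner is approximately constant, recruitment is roughly

R = R₀ + qB,

where R₀ is background and q is partner recruited per bound fragment. The weak conformation raises Kd and can also lower q. Simply adding fragment restores B but cannot restore q.

Conformation follows the register of the stalk helices. In seryl-tRNA synthetase (SRS) fusions, Dyn1 3019–3309 has the 85:82 register, whereas 3015–3309 behaves as weak 89:82. The procedure follows from these relationships.

1. **Set the state.** Join Dyn1 3097–3220 directly between 23 outgoing and 29 return residues of SRS's coiled coil in the established mouse fusion vector. Use no flexible linkers, express at 16 °C, and purify at pH 8.0. To preserve stalk contacts, use 3019–3309 with a K3077C/A3250C disulfide under non-reducing conditions.
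2. **Measure Kd.** Fit the first equation, expecting around 1 µM for the graft. Include 3015–3309, which should be roughly ninefold weaker. That estimate has thin support, so rely on your own titration.
3. **Minimize R₀.** For a partner that binds tubulin tails, treat microtubules with fresh subtilisin at 1–2 mg/ml for 60–75 minutes at 37 °C. Verify loss of independent partner binding. Dynein still binds.
4. **Estimate q.** Titrate fusion at fixed partner concentration and plot R against measured B, comparing initial slopes. A kinesin motor domain on SRS tests for scaffold binding. Pelleting needs validation because this readout originated in fluorescence microscopy.
5. **Confirm the state assignment.** The graft's conformation is deduced from affinity, so compare partner binding to the whole motor domain with no nucleotide and with ATP plus vanadate.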